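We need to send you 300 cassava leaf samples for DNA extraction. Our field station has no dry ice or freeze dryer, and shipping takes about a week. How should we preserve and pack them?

Dry them in silica gel and ship at ambient temperature. You'll need about 6 kg, including some indicating beads.

- Pick young, healthy, newly expanded leaves and blot them dry.
- Put about 0.5 to 1 g, torn into pieces, in a paper envelope labelled in pencil.
- Immediately seal each envelope in its own zip bag with 20 g of silica, since slow drying degrades DNA.
- Replace any silica that changes colour. Leaves should snap within 24 to 48 hours.
- Ship in airtight boxes with fresh silica and a sample list, keeping duplicates if possible.

If silica is unavailable, dry the leaves in moving air below 40°C, though DNA quality may be lower. Before sending, check import permit and phytosanitary requirements, as cassava is often regulated.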